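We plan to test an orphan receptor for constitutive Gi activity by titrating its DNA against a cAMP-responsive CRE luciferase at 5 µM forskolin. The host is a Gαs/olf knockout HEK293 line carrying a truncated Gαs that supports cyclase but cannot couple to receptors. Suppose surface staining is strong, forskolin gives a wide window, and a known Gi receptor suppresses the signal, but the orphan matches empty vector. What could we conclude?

The usual first worry, that the receptor never reached the membrane, would be answered by the staining.

A subtler concern is that the reporter gives a net value. Wherever one input adds and another subtracts, substantial activity can leave little trace. In ordinary cells, a receptor's stimulation of Gs can offset its activation of Gi at an intermediate forskolin concentration, so that real inhibition is missed.

For this to happen, however, the receptor must have a Gs protein to activate. These cells lack both Gαs and Gαolf, and the replacement is disconnected from receptors. There is no receptor-driven Gs signal to hide a fall, and the control would show that a fall can be detected.

We can therefore read the flat titration in the ordinary way. Express each dose relative to matched empty vector, show the positive control alongside, and report no detectable constitutive Gi activity under these conditions.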